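Two millilitres of hexane, shaken with one of slightly watery methanol, will strip the fat from a small tissue extract. The discarded hexane also takes some of the ceramides, a class of lipid that the analyst may want. Phospholipids stay in the methanol, so the resulting profile is distorted.

Extracting rhamnolipids, which are bacterial surfactants, can also disappoint. At an unsuitable pH, a third layer forms between water and solvent, probably trapping product in protein. Weighing the solvent's contents then understates production. Both methods treat one fraction as the whole, although the target has somewhere else to go.

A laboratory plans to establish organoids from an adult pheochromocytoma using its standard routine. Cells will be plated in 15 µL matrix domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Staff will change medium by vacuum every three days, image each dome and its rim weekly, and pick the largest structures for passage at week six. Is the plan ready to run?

This routine also trusts one fraction, and whatever develops elsewhere will be missing from both count and harvest. The dome corresponds to the retained solvent, and the floor and spent medium to the discarded layers. Unlike solutes, though, cells keep moving for weeks, so one early check is insufficient.

In the few such cultures described, organoids emerge outside the dome from about two weeks. Cells inside form a network that contracts into a dense cluster around week four. The laboratory could undercount its organoids, aspirate loose ones and passage the cluster instead.

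The plan must first be extended to the whole well. Take wall-to-wall 4× scans at plating and weekly. Remove medium gently by hand from a clear spot, and inspect it. Exclude dense clusters from the yield. At harvest, save the medium, rinse the surrounding floor, and then dissolve the dome, keeping clusters separate. Finally, rescan the emptied well.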